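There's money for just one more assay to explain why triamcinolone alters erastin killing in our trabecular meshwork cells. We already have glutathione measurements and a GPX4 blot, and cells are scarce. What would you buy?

I'd buy FerroOrange, which reports labile ferrous iron. Your glutathione and GPX4 data cover the main defence, but glucocorticoids can also raise ferritin and limit iron. In kidney tubular cells, this may outweigh glutathione loss, turning early sensitisation to erastin into later protection. Your cells may differ.

Imaging needs only a few thousand cells per well. Load 1 µM for 30 minutes in serum-free medium and image without washing. Compare vehicle, triamcinolone, erastin and both, with a ferrostatin-1 control, scoring iron and death at death onset and once control killing is extensive.

Lower iron with less killing would suggest sequestration, without proving it. If killing mirrors glutathione loss, cystine supply or glutathione metabolism is the likely explanation. If neither fits, suspect lipid composition, FSP1, membrane repair or another death route, and borrow C11-BODIPY (1 to 2 µM, 30 minutes) to check lipid peroxidation.

This narrows the mechanism without naming a gene. If you already have spare cDNA, a small qPCR panel including FTH1 is a good alternative that costs no cells.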